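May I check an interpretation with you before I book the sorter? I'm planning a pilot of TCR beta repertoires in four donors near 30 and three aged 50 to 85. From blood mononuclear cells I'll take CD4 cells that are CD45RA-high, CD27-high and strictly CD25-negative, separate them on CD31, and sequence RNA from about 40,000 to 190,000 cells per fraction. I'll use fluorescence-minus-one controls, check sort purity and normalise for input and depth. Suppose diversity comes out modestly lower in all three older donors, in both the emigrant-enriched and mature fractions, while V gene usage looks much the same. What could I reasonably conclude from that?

The obvious reading is that the naive CD4 repertoire becomes somewhat less diverse with age, even in the CD31-positive fraction, without much change in V gene usage. Those findings fit together, because clones can expand or disappear across all V families while leaving the family proportions nearly unchanged.

What gives me pause is the strict CD25 gate. Along with regulatory T cells, it will remove conventional naive cells that express a little CD25, and these may be more common in older people. You could be discarding a larger share of their naive pool.

Could that produce your result, though? The excluded cells would have to be a particularly diverse population whose removal leaves a narrower one behind. Weak CD25 expression on naive cells is associated with homeostatic proliferation, so I would expect them to be similarly diverse or somewhat more clonal. Removing them should then make little difference or make the older donors look more diverse. Since you normalise for input and depth, simply recovering fewer cells wouldn't explain the drop either. And you are comparing the same defined population in both groups, so a difference within it is real whatever lies outside the gate. I would keep the gate, which also avoids mixing in a distinct regulatory repertoire.

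So I think the straightforward reading holds. You could conclude that, in this pilot, the older donors have modestly lower TCR beta diversity in both CD31-positive and CD31-negative CD25-negative naive CD4 cells, with broadly preserved V usage. That is consistent with age-related narrowing that extends into the emigrant-enriched fraction, although it doesn't show that the thymus itself produces a narrower repertoire. With four donors against three, show the individual values and treat the effect size as preliminary. Go ahead and book the sorter.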